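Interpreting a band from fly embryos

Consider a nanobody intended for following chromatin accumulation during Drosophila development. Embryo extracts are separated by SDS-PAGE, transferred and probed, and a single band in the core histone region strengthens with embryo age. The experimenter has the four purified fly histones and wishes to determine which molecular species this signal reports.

Testing one purified protein per lane seems decisive, yet it omits something the extract supplies, namely neighbors at the same position. The right design follows from how the band forms.

First, SDS separates histone complexes. Next, electrophoresis brings similarly sized partners, A and B, to overlapping positions. Finally, transfer and washing remove SDS, probably allowing some AB to form. Above background, we can therefore write:

Band signal = signal from A + signal from B + signal from AB.

Individual lanes test only the first two terms. Both can be zero while the third produces a perfectly clean band.

To expose that term, load A, B and an equimolar mixture, holding each protein's amount constant. Do this for H2A with H2B and for H3 with H4, under the original running and transfer conditions to preserve overlap. A reactive mixture with silent components implies partner dependence.

Two predictions follow, and both need testing because this explanation rests on little evidence. Blotted A should gain signal when overlaid with soluble B, washed and probed, whereas buffer should do nothing. In ELISA, assembled AB should bind the nanobody while A and B, verifiably coated, should not.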